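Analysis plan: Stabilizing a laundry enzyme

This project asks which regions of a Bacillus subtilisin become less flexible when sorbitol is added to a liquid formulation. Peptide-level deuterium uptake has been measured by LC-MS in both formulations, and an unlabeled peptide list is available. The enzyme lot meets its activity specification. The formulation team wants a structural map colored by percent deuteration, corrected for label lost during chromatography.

The correction will rest on two maximally labeled preparations, one blocked and one unblocked. Guanidine alone may leave subtilisin active long enough to consume its own unfolded molecules, deleting peptides that need correction. Its broad specificity could put many regions at risk.

1. Before any unfolding, block one sample with excess PMSF and demonstrate loss of activity. Give its partner the same volume of solvent.
2. Hold each in reducing buffer with 6 M deuterated guanidine for roughly three hours at 25 °C, keeping the experimental D2O fraction. Follow the existing quench and digestion.
3. Compare intensities with the unlabeled run. Recovery only in the blocked sample points to self-digestion. This check matters because the effect has been described only qualitatively, in another protease.
4. Divide each peptide's mass gain by its maximal mass gain and multiply by 100. Use blocked values wherever cleavage occurs. Use the unblocked value for any surviving active-site peptide, which covalently bound PMSF can displace from its expected mass.

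Regions without a valid maximum will be shown separately as uncorrected differences.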